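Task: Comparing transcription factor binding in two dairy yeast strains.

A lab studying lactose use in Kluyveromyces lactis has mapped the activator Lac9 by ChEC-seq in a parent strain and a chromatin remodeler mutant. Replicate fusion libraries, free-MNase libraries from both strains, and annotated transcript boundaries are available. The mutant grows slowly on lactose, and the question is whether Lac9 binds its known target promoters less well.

Check first: Run a western for the fusion and the free enzyme in both strains, and superimpose the depth-scaled control profiles. A remodeler mutation can affect the promoter driving free MNase as well as the chromatin it cuts. A fusion-to-control ratio would then report the control's behavior as Lac9 binding, with stronger control cleavage appearing as a loss. Equalizing read totals does not reliably prevent this.

Remedy: If protein levels or profiles differ, reference each promoter to its gene's transcription end site (TES) in the same library, where enzyme dose and digestion are shared.

1. Verify that TESs are accessible and free of Lac9, using nucleosome maps and your tracks. Support for this approach is thin and comes from Saccharomyces Mediator, so it needs checking in your species. Stop if Lac9 binds gene ends or the mutation selectively changes their accessibility.
2. Obtain U by adding up signal across the 500 bp upstream of each transcription start, following the gene's orientation.
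3. Obtain T from 250 bp on either side of its TES.
4. Put both in counts per million, and average replicates once you have seen that they agree.
5. Plot replicate disagreement against T, and set a minimum count where ratios become unstable.
6. Work out E = log2(U/T) for each strain and D = E(mutant) − E(parent).
7. Work out E for free MNase too, and graph it next to Lac9 without using it as a correction.
8. Test E between strains across the previously chosen targets, for instance by Wilcoxon rank-sum test.
9. Rerun after excluding TES windows that run into an adjacent bound promoter.

Interpretation: Look for low, matching control scores, with parental Lac9 well above them. Negative D then suggests weaker enrichment across the target set, though it does not measure absolute occupancy. An equal drop in the control prevents that conclusion, and a less abundant fusion leaves it ambiguous. Subtle changes may go undetected, and important findings or claims about one promoter need ChIP confirmation.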